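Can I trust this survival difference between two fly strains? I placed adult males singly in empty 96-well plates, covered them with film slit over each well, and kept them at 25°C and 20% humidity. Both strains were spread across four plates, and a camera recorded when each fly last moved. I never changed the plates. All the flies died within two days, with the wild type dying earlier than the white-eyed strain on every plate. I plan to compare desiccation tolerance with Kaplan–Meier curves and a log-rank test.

Curves like these arise as flies without food or drink lose body water, each dying when it has lost more than it can tolerate. Strains can differ in their reserves and in how fast they lose them, which is what you set out to measure.

Film-sealed wells can mislead when flies live on moist food for weeks. Water condenses into droplets that appear to kill some strains more readily than others, and the remedy is a fresh plate every 2–3 days. Your wells were empty and kept in dry air, so there was no moist food to supply droplets. You had no reason to transfer the flies.

Go ahead with your analysis. Take each fly's last movement as its time of death, censor any escapees when last seen, and draw one Kaplan–Meier curve per strain. Run the log-rank test stratified by plate, and report median survival with confidence intervals. You can read the earlier deaths as lower desiccation tolerance in males of that wild-type strain under these conditions.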